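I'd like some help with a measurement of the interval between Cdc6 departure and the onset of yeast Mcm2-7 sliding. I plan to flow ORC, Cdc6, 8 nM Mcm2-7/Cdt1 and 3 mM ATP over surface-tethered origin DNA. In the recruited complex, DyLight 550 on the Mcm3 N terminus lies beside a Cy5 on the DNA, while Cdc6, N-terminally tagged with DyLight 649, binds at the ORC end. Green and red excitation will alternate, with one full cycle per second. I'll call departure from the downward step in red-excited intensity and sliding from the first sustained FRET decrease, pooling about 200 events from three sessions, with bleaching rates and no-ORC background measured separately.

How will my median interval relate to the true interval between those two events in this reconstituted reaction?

I first wonder whether DyLight 649 on Cdc6 could accept energy from the Mcm3 donor, since its departure would then lower FRET even without sliding. That requires the dyes to lie within roughly 8 nm. ORC and Cdc6 engage the helicase's C-terminal face, while the donor is at the opposite end, probably 10 nm or more away. With Cy5 close by and competing for the energy, any contribution should be too small to mimic sliding.

Next, red excitation reports both dyes, so Cy5 bleaching would produce a red step and simultaneous FRET loss, giving a false zero interval. However, it must bleach during the short period when Cdc6 is present, which should be uncommon at ordinary illumination and can be estimated from your bleaching rates. Those traces also lose all red signal once Cdc6 leaves, whereas real sliding leaves directly excited Cy5 intact.

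I therefore expect your median to approximate the true interval, to about the one-second cycle time, with a slight delay for the helicase to move far enough to change FRET. I would retain traces in which Cy5 survives both events, date sliding from the start of the sustained decrease, and treat same-cycle events as unresolved.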